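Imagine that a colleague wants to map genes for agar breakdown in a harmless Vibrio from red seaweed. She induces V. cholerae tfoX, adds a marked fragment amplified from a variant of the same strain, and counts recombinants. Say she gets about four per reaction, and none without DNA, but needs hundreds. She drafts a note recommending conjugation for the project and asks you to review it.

Repeat the assay with tfoX and qstR co-expressed, beside tfoX alone, before switching methods. Her colonies show that transformation works, but her assay cannot reveal whether QstR, which competence also requires, is holding it back. She should use an inducible plasmid such as pCS32, identical donor DNA and independent cultures, with no-DNA and strong-transformer controls. Resistant colonies divided by viable cells will show whether this particular isolate benefits. If co-expression brings the yield into the hundreds, she should keep natural transformation and map with both genes induced.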